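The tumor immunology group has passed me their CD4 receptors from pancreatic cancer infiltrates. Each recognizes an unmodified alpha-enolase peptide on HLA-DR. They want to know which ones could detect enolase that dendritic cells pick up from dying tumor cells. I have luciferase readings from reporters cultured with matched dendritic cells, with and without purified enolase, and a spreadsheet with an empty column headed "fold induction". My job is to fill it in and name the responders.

Light in these wells can come from enolase the dendritic cells swallowed or enolase they made. If their own copy already triggers a receptor, fold induction may approach one despite real recognition. I will therefore put anti-HLA-DR or isotype, each at 10 µg/mL, on unloaded cells and subtract the blocked reading from the isotype reading. Receptors with high, blockable baselines stay in. I will retest those with and without enolase on the same donor's monocytes, where uptake may still make a visible difference. Attributing the baseline to enolase will require knockdown.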